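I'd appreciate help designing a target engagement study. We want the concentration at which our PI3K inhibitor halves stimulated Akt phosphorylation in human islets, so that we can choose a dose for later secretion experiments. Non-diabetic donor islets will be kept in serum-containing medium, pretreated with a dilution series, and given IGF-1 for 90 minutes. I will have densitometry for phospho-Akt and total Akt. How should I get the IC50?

Secure the top of the curve before spending islets on dilutions. IGF-1 by itself can leave phospho-Akt at baseline in this system, giving you no stimulated signal to inhibit. Given with the sensitizer MSDC-0160, it raises both Thr308 and Ser473. No one knows why, and other labs' results are mixed, so check this first.

1. Compare vehicle, IGF-1, MSDC-0160 and the combination in several donors, piloting doses by the rise at both sites.
2. Calculate R = phospho-Akt/total Akt, and make comparisons within donors.
3. Confirm that LY294002 pretreatment abolishes the rise, showing that it requires PI3K.
4. Hold the working stimulus constant across your series. Calculate the percentage remaining as 100 × (R with stimulus and inhibitor − R with vehicle) / (R with stimulus − R with vehicle), and fit it against log concentration.

Use IGF-1 alone if it responds reproducibly. If neither stimulus works, check ligand and blot in responsive cells before fitting anything. If only the combination works, titrate against it and report the IC50 as measured in the presence of MSDC-0160.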